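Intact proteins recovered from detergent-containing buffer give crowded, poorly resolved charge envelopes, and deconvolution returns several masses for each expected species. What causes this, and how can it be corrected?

The likeliest cause is residual detergent, which suppresses ionization and spreads each charge state across several adducts that deconvolute as separate masses. The spacing between those masses usually identifies the problem:

- Steps of 266 or 288 Da indicate SDS. Use methanol/chloroform/water precipitation with two methanol washes, then redissolve in cold 80% formic acid and dilute promptly.
- A 44 Da ladder indicates Triton, Tween or PEG. Use detergent-removal resin or ion exchange, since reversed-phase cleanup often retains these.
- Steps of 22, 38 or 98 Da usually indicate sodium, potassium, or sulfate or phosphate. Desalt on C4, washing well with 5% acetonitrile and 0.1% formic acid.
- Steps of 16 or 28 Da suggest oxidation or formylation. Use fresh reagents and keep formic acid exposure cold and brief.
- Half or double masses are usually deconvolution artifacts. Narrow the mass range and require at least three consecutive charge states.

For a quick test, raise the in-source activation in 10 to 20 V steps. Detergent and acid adducts should shrink, whereas covalent modifications and metal adducts mostly persist. Processing a standard such as myoglobin alongside will show what the preparation introduces. If 98 Da steps persist in histones precipitated with acetone from basic buffer, suspect acetone condensation products and switch to 25% trichloroacetic acid, since methanol/chloroform can lose some histones.

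If clean samples remain crowded, the proteins are probably overlapping, so run a shallow C4 gradient and deconvolute narrow retention windows.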